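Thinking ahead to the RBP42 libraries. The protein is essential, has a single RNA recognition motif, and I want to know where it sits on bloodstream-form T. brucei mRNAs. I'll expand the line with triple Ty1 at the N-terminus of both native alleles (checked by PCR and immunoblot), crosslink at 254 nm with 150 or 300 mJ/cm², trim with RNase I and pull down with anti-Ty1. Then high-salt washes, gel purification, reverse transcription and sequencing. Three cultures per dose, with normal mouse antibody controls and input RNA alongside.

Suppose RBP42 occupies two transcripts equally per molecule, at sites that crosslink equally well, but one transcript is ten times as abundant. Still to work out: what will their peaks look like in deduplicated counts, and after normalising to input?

Your tagged protein is standing in for the native one, so I first considered whether the tag alters its behaviour. RBP42 is essential and both alleles are tagged, so a normally growing line is good evidence that it works. A subtle change in affinity would also tend to affect both transcripts alike, leaving their ratio intact.

The other question is whether abundance really cancels against input. Crosslinking efficiency appears only in the pulldown, but you have stipulated that it is equal. Fragment recovery and ligation can differ between sites, which may shift an individual pair modestly but should not systematically erase a tenfold difference. Deduplication could compress the taller peak if you collapse reads by position alone, because independent molecules share crosslink sites. Unique molecular identifiers of adequate length prevent that.

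You should therefore see a peak about ten times higher on the abundant transcript in deduplicated counts, because ten times as many RBP42-bound molecules are present. Its input is also ten times higher, so the two peaks should show about equal enrichment after normalisation, with the rarer transcript giving the noisier estimate. The higher UV dose may increase yield, but both relationships should hold at either dose.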